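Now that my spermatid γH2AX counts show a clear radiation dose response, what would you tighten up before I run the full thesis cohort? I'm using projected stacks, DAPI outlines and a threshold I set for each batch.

I'd tighten the threshold first, because choosing it for each batch can shift your counts. Put sections from the same unirradiated and mid-dose blocks in every run, and use one rule, such as a fixed multiple of background noise above local nuclear background. Check it against blind manual counts of about 100 nuclei across doses, then lock it. Spread doses across batches and keep acquisition settings fixed, with nothing saturated.

Next, compare projections with 3D counts on a few stacks. Projection can merge foci and pull in signal from overlapping cells. If the two agree across doses, keep projecting with a constant depth and step size. Otherwise, count in 3D. Record integrated nuclear intensity too, which helps when foci crowd together.

Check the DAPI outlines for merged or partial nuclei, and compare the same spermatid steps throughout, since elongating spermatids produce γH2AX naturally. Peanut agglutinin in a well-separated channel makes staging easier. Use it also to check, in single planes of unirradiated tissue, whether γH2AX follows the acrosome. Such cross-reactivity is unconfirmed and not seen in every lab, but could raise your baseline, so mask the acrosome only at steps where you see overlap. Keep the interval from irradiation to fixation constant as well.

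Treat the mouse as your replicate, and size the cohort from your pilot's variation between animals. Around 200 nuclei across at least ten tubules per mouse is a sensible start. Finally, rerun the pilot images blind through the locked pipeline. If the dose response holds, go ahead.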